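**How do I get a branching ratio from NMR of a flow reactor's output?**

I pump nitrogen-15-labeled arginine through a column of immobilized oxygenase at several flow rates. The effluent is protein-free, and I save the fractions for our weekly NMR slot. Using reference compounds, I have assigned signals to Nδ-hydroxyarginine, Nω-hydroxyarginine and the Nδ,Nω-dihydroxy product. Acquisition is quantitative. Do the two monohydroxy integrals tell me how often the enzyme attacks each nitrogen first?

They may not, because the mixture can keep changing after it leaves the column. The dihydroxy compound can revert to monohydroxy forms, including one your enzyme may never produce. A column of bare beads would miss this by making no dihydroxy compound at all.

Collect a fraction just before your slot, add an inert internal standard and record a spectrum immediately. Store that tube at room temperature and reacquire after a few hours, one day and seven days. Resonances that gain intensity while the dihydroxy signals fade have a nonenzymatic source. This comparison matters most, especially as the reversion is only sparsely documented.

Next, obtain k by fitting the dihydroxy concentration to D(t) = D₀exp(−kt), and obtain f by dividing each isomer's gain by the dihydroxy loss. Breakdown supplies about f·k·∫D dt over residence, storage and acquisition, although decay inside the column may differ. Anything clearly beyond that suggests another source.

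Finally, pump each monohydroxy isomer through separately and try shorter residence times with prompt acquisition. Report two branches only if both have independent support.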